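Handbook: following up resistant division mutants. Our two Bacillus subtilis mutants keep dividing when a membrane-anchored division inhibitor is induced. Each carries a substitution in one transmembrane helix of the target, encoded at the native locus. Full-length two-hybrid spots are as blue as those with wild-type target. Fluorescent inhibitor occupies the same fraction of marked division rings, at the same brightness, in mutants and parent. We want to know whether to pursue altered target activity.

The usual approach reads unchanged colour as retained binding, which can mislead when helix substitutions abolish recruitment without visibly changing the full-length signal. Here the inhibitor reaches the mutant rings normally, so proceed as usual.

1. Accept that recruitment persists, because native cells agree with the plates. Retesting with a fragment is unnecessary.
2. Measure cell lengths without inhibitor, because hyperactive division mutants are typically short.
3. Pursue activation if the mutants are shorter than the parent. Otherwise, investigate tolerance of bound inhibitor, since resistance alone does not establish hyperactivity.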